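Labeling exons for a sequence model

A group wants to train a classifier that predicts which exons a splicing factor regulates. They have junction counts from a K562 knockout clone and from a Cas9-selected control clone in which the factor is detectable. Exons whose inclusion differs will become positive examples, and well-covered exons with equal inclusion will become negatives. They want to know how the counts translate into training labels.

Reads sample an exon's inclusion, f(x), at factor concentration x. With control level c and parental level p, labels require f(p) − f(0), which equals the measured f(c) − f(0) plus an unseen f(p) − f(c).

Selected clones can have c far below p, although how frequently is unknown. Exons responding only above c then become false negatives at any depth, and the model learns only sensitive targets.

So estimate c/p by blotting the control beside parental lysate dilutions. If it is well below one, withhold negative labels until you have sequenced parental cells and controls matching their level.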